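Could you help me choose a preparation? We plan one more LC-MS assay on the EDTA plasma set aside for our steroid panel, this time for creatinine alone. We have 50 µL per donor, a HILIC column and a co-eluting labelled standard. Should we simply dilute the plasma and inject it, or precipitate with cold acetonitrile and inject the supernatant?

The usual concern is that plasma will suppress ionisation, but your labelled standard covers that.

Precipitation does mean excluding some material before you count, and a count falls short whenever the excluded part is rich in what you seek. Hospital statistics understate heart attack mortality in this way when emergency department deaths are filed outside the inpatient records.

For a pellet to do that, it has to carry off analyte preferentially. Protein-bound steroids probably are carried off, and your steroid panel would benefit from 15 minutes with proteinase K beforehand. Creatinine, though, is small, very polar and essentially unbound, so it stays in the liquid and digestion has nothing to release.

Take the second route, which also keeps protein off your column. Add the standard and about four volumes of cold acetonitrile, vortex, spin, and inject the supernatant.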